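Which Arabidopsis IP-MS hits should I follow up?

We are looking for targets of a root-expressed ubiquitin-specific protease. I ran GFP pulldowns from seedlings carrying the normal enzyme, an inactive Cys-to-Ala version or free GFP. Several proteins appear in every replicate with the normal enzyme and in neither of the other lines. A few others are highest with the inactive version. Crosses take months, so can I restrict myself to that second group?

Keep both groups. An alanine mutant can hang on to free ubiquitin, which may shut out a real target that the normal enzyme still binds. Compare normal enzyme with free GFP as a search in its own right, do likewise for the mutant, and pool the hits (try twofold enrichment at 5% FDR).

The evidence for this loss is narrow, so check your plants before crossing. Strong mono- or di-ubiquitin bands confined to the mutant pulldown would move your first group to the front. Either group still needs a direct deubiquitylation assay.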